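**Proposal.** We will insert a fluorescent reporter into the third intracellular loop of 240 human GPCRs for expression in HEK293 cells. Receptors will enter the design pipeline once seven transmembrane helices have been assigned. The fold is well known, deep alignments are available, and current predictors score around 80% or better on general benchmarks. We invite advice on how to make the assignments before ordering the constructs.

**Review.** The performance quoted comes from one class of cases and is being applied to another. This tends to make the second class look more like the first than it is. In cholesterol research, human serum leads people to overestimate one transporter's share of export into mouse serum, possibly because the mouse supplies less of its acceptor.

Here the source is a nonredundant benchmark, and the destination is a set of relatives that probably share their difficult features. OCTOPUS and MEMSAT-SVM both use profiles, yet can find seven helices in only about half of human GPCRs. You could exclude many perfectly good receptors.

Please drop the suggestion that benchmark scores, deep alignments or a known fold establish accuracy for this family. Experience is uneven across laboratories, with rankings reversing for unexplained reasons, so test several predictors on your own well-characterized receptors. After removing signal peptides, build a consensus constrained by experimental topology from homologs with over 40% identity, over 80% of the query's length and every helix aligned. Review any count other than seven. Since a correct count does not establish loop boundaries, confirm insertion sites against structures or curated annotation.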